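A clinician importing a dengue diagnostic model might assume that blood counts in cases and non-cases look the same at every hospital. Some methods rely on this to estimate local prevalence without confirmed diagnoses. Their answers can run substantially high, probably because other differences between hospitals get translated into extra dengue.

Whenever a calculation holds something uncertain still, the quantity being estimated has to carry the error.

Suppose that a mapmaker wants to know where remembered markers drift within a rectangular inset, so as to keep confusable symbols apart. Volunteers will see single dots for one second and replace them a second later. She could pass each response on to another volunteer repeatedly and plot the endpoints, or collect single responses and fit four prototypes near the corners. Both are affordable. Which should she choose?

Her four prototypes are the counterpart of the supposedly identical hospitals. Pull from any further region must be expressed through their positions and strengths. She could therefore judge a stretch of border safe when it actually draws markers together. The clinician escapes by testing patients, whereas the mapmaker needs a design that amplifies a faint bias.

She should take the first option. Prototype fits can undercount attractors, and relocating the classic four from quadrant centres to corners never tests their number. About 500 chains, started at random and passed through some 20 people each, let shared biases accumulate. Once the distribution is steady, she should smooth it at roughly 0.025 of image size, expecting graded regions near edges and vertices. She should trust peaks that survive halving the data and changing the smoothing, and attach the width and viewing time to any count, since glimpses of 200 to 300 milliseconds give simpler maps.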